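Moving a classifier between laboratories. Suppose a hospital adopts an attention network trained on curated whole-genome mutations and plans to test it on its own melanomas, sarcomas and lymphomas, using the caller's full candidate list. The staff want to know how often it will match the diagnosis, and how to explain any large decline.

False calls can concentrate in one substitution and context, so treating them as diffuse noise can overlook most of the damage. Removing one such artefact restores about four-fifths of the accuracy lost to unfiltered input for one attention network and pipeline.

To test this locally, score identical tumours with a fixed model three times: unfiltered, fully filtered, and lacking only the failed calls of the class most inflated against training. If that removal restores most of the loss, always exclude those calls. Otherwise, try other classes. In either case, make real predictions from fully filtered calls.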